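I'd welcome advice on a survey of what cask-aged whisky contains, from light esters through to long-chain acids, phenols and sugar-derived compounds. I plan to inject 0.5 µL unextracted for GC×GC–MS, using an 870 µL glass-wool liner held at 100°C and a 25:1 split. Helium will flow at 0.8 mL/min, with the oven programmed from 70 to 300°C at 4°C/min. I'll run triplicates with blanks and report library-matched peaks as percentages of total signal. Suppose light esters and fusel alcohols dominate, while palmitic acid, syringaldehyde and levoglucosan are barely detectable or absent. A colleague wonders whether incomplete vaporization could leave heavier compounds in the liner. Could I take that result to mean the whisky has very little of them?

Your colleague's concern comes down to how much can evaporate before the sample is swept away. At a 25:1 split, about 21 mL/min passes through the liner, flushing it in a few seconds. At 100°C, light esters and fusel alcohols transfer readily, but palmitic acid and syringaldehyde boil above roughly 300°C and will largely stay on the wool. Whatever creeps off later mostly leaves through the split vent or smears into the background. Heating the oven won't recover material from an inlet held at 100°C. Levoglucosan fares worse still, since its three hydroxyl groups make it stick to glass and chromatograph poorly. These losses could easily exceed tenfold and repeat across your triplicates.

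Percentages of total signal add another distortion. Fusel alcohols really are abundant in whisky, so they will dwarf minor compounds, and MS response differs between structures.

So no, you couldn't conclude that the whisky has very little of them, because this method would give that pattern even with appreciable amounts present. Use an inlet near 250°C, or preferably one ramped to about 300°C, and check recovery by spiking all three into the whisky. Quantify against standards, drying and silylating a separate portion for levoglucosan and the acids, since hot inlets can create sugar breakdown products.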